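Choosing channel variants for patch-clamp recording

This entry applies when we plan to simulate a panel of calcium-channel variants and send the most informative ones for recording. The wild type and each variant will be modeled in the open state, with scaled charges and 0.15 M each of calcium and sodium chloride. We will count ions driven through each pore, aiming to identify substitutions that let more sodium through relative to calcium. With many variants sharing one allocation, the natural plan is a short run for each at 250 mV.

1. Establish the wild-type baseline near 100 mV first. A charge-scaled CaV1 pore passes tens of calcium ions per sodium ion there, but about one per sodium ion at 200 mV. If the wild type already looks unselective, a screen cannot reveal which substitutions destroy selectivity.

2. Match effective voltage across the panel. Calculate it as charge-scaling factor × input field × box height, and adjust the field for each box. Otherwise a voltage difference can be mistaken for an effect of the substitution.

3. Obtain events through longer runs, trimming the panel if necessary. For a pore like CaV1 at these concentrations and 100 mV, sodium crosses about once per ten microseconds, against a few times per microsecond for calcium. Tens of microseconds will give only a rough baseline.

4. Record both counts and put a confidence interval on their ratio. The rarer ion dominates the uncertainty, and a run with no sodium crossings supplies only a bound.

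5. Before using 250 mV for any construct, compare its mixed-salt ratio there with its ratio at 100 mV or below. Different pores may lose their preference at different voltages. Require agreement within intervals narrow enough to exclude the size of change we are screening for.

6. Do not substitute an easier check. Two high voltages can match when both have erased selectivity, and CaV1 loses its mixed-salt preference despite linear single-salt behavior over the physiological range.

7. Where the lower voltage is clearly more selective, use that result and state the voltage beside it. Tell the recording team that the physiological ratio is likely to be higher, so that they do not take ours as a numerical prediction.

8. Send for recording the variants whose ratios fall clearly below the wild type's at the same low effective voltage, and give borderline candidates more simulation time at that setting.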